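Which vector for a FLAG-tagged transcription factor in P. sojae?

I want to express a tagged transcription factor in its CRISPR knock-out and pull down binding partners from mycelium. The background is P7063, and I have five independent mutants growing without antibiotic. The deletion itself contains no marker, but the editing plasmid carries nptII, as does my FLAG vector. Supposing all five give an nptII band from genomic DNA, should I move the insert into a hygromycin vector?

Best answer: Hold off on cloning. Hygromycin B appears unsuitable because P. sojae can grow on it, and your band wouldn't rule out G418. These knock-outs often lose resistance off the drug while keeping detectable nptII DNA.

Put all five on 50 μg/ml G418 next to wild type and a resistant line. Drop any that grow at all, because leftover resistance produces lots of false positives, and those contain no bait. Run nptII RT-PCR on the rest, with actin and resistant-line controls, and pick one without detectable transcript.

Give your insert synonymous changes at the guide sites in case Cas9 and the guide persist. Then transform with your nptII vector and select at the same concentration.

This works for gene replacement in a P7063 Avr1b-1 knock-out. How dependably it carries over to other mutants and vectors is unsettled, so take part of that day's protoplasts through the treatment without plasmid and onto G418. If that plate stays bare, purify and genotype colonies from the plasmid plates, and use those expressing the tagged protein for your pull-downs.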